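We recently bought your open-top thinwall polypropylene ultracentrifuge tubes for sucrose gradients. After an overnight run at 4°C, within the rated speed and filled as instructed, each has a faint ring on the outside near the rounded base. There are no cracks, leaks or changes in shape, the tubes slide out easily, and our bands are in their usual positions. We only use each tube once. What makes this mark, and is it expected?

This is most likely a harmless contact mark from the rotor bucket, and it is a normal thing to see on thinwall polypropylene. During the run, the liquid presses the flexible wall firmly against the bucket that supports it. Over many hours, the plastic can pick up a faint impression or change in sheen, typically where the straight bore meets the rounded base.

With the tubes intact, keeping their shape and sliding out easily, and your bands in their usual positions, there is no reason to change anything. You can use your fractions as normal and carry on with the same conditions and a fresh tube for each run.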